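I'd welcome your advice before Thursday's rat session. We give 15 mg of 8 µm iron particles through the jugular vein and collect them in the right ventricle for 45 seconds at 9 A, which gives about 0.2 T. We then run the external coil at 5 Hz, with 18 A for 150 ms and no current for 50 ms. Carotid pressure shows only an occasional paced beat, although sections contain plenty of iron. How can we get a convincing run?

Your field is on for too much of the cycle. Keep the dose, collection and peak current, but use 40 ms square pulses separated by 160 ms at zero.

A 50 ms gap probably ends before the particles have loosened from the wall. They remain in the ventricle, as your sections show, but cannot accelerate into the tissue, and that impact seems to trigger the beat. Adding a holding current to the longer gap would bring the same problem back.

Before Thursday, check that the measured current falls to zero within about 20 ms, and that the core is a low-coercivity material that retains little field.

On the day, run your old timing briefly, then change to the new timing without reinjecting. If synchronized carotid beats appear, the waveform was at fault. Score from pressure, because the coil corrupts the ECG.

The longer gap will let iron wash away, so plan for runs of a few seconds to perhaps twenty. That trade is worth making. The best gap is not established, so treat 160 ms as a starting value.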